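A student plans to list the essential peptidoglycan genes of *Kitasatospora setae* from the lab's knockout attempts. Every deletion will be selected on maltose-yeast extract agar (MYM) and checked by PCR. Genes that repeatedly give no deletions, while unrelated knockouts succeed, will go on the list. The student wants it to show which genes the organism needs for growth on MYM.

**Could a dispensable gene get listed?**
Yes. In walled *K. viridifaciens*, *murG* deletions are unobtainable by MYM selection, yet those recovered on high-sucrose L-phase medium (LPMA) sporulate normally on MYM. High osmolarity perhaps activates the backup gene, *mglA*.

**How would you check whether *K. setae* behaves similarly?**
Split each transformation between MYM and complete, serum-containing LPMA, alongside a dispensable-gene control. Count PCR-confirmed deletions per colony screened.

**What if only LPMA gives deletions?**
Stay on LPMA until sensitive PCR finds no intact copy, then transfer to MYM. Leave off the list every gene whose mutant grows there.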